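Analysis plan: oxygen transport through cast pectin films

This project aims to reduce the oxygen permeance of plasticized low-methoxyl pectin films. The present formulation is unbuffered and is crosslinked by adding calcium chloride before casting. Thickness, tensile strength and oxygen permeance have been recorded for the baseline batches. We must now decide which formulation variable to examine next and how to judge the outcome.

Most people would first add more calcium chloride. However, that salt pushes the pH down to about 3.5, pectin's pKa, leaving half the carboxyl groups protonated, and extra calcium risks cracking.

We will instead hold calcium constant, replacing each gram of anhydrous chloride with 1.68 g of calcium propionate. This should raise the pH to about 4.8 and reduce oxygen permeance, probably because more carboxylates can crosslink. Since findings across laboratories are mixed, our primary comparison will be permeance times thickness for replicate films of both salts at the intended humidity.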